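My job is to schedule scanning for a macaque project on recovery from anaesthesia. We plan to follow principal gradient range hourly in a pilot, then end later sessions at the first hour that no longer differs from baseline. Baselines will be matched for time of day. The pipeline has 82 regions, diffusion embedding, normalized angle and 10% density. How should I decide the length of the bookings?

Daily rhythms come to mind first, but the matched baselines cover them. What bothers me more is a stopping rule triggered when a heavily trimmed measure stops showing a difference. A blunt measure loses sight of a fading effect before the effect has gone.

Ours would see about eight connections per region, through a kernel that flattens their similarities. It can miss contraction even during anaesthesia, probably owing to that lost contrast. So I suspect it would announce recovery early, and I would book sessions too short.

I need the embedding plan before the timetable. Cosine or 50–90% density can find effects that escape the defaults, though the evidence is slim. Alpha hardly matters, so it stays at 0.5. I'll fix cosine at 10% as primary, add normalized angle at 10%, 50% and 90%, and raise density throughout if any graph splits. Then I'll report standardized effects by hour for all four, and book long enough for them all to settle near baseline.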